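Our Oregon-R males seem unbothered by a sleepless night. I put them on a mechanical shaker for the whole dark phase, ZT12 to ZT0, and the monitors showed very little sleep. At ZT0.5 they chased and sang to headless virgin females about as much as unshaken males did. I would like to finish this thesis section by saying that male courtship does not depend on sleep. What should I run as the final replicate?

Near-normal courtship is expected with those hours, so repeating them cannot support such a broad statement. Courtship tends to fall when the window moves four hours later, and to fall steeply when it lasts sixteen hours. This is not established across strains, so check it in yours.

Using 15 seconds of shaking each minute, run ZT12-ZT0, ZT16-ZT4, ZT8-ZT0 and ZT12-ZT4. Include unshaken males for each endpoint, aim for two dozen per group, and begin ten-minute observations half an hour after stopping.

Add ZT20-ZT4 at 30 seconds each minute. Hours multiplied by shaking fraction comes to four for both this and ZT12-ZT4, and neither gets extra recovery time. If courtship is much poorer after the longer window, the amount of shaking cannot readily explain it.

Your monitors show lost sleep, which alone does not prove high sleep need. Look for rebound in companion flies relative to the same baseline hours, and verify that tested males still walk. For now, write only that ZT12-ZT0 shaking produced no obvious change in morning courtship.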